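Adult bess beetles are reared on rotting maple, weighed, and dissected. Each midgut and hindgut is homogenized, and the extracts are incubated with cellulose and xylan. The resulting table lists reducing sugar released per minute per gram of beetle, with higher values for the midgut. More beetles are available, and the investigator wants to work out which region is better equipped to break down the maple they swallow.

Homogenate activity H is luminal activity L plus wall activity W, but probably only L reaches the wood. Writing the luminal share as f = L/(L + W) gives L = fH, so:

L(midgut)/L(hindgut) = [H(midgut)/H(hindgut)] × [f(midgut)/f(hindgut)].

If the midgut's share is a quarter of the hindgut's, homogenates exaggerate its standing fourfold, which can reverse the ranking. Body mass cancels, so normalizing cannot help. Shares vary among species and are sparsely documented. Therefore, slit fresh segments, rinse out all fluid and particles, assay contents and walls separately, and compare L.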